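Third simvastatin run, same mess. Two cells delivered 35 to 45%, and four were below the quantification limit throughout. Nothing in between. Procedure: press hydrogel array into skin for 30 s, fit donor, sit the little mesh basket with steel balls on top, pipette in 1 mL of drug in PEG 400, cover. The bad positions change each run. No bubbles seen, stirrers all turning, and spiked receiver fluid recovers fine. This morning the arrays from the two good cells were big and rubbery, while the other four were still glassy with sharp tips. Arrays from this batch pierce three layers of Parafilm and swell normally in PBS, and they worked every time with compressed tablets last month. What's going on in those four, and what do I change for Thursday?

Those four arrays most likely came out of the skin before they could swell, because a loose basket doesn't hold them reliably under liquid. These hydrogels barely swell in neat PEG 400 and depend on water from the skin, so needles that lift stay glassy and impermeable. Tips that sat in wet skin overnight would be soft. That fits the all-or-nothing results and your success with tablets, where a weight is enough.

For Thursday, replace the basket with a clamped grid. Put a steel spacer ring on the skin to surround the array and give it room to swell, and insert for 30 seconds on a firm support. Lay a rigid, open steel grid over both, fit the donor without twisting, and clamp the whole stack. Add the 1 mL slowly over the grid, seal, and sample from 15 minutes. Include needle-free controls, since PEG also reaches the surrounding skin. If you can't get grids in time, hold the array with an adhesive foam border with a central opening, though masking part of the back may reduce delivery.

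Start with a spacer and grid each about 0.5 mm thick. The right gap depends on your backing and its swelling, so first run a few drug-free cells for two or three hours, comparing grid and basket under dyed PEG, plus some with no liquid. Needles should end up swollen and embedded. If they stay sharp even without liquid, fix insertion or the fit. Stain the skin with methylene blue afterwards to confirm punctures, and drop a weighed array into neat PEG to check its swelling.

Also check the two good cells, because receiver fluid entering through damaged skin could swell an array and inflate delivery. An increased donor volume would be a warning, although PEG draws in some water anyway.

If arrays stay embedded but glassy, put about 20 µL of water on the back, keeping it off the skin, then cover and wait 30 to 60 minutes before dosing. If they turn glassy again, try 10 to 30% water in the PEG, checking first that simvastatin stays dissolved and stable. Failing that, return to the tablets, and include one as Thursday's positive control.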